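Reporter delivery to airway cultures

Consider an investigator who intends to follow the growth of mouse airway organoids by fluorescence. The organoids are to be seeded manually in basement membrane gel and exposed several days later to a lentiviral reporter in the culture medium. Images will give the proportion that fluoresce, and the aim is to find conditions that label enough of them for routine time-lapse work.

A gel that supports growth does not necessarily admit a vector. Patient-derived triple-negative breast cancer organoids remain almost entirely unlabeled when lentivirus is applied over set Matrigel, yet around 90% are labeled when the matrix is half Matrigel and half packed 0.5 wt% alginate microgels. This composite is therefore the first thing to try for airway organoids, where its advantage is untested.

A small pilot settles the choice. Combine slurry and Matrigel 1:1 at 4 °C, seed, and warm to 37 °C for 5–10 minutes. Prepare parallel cultures in undiluted Matrigel and in equal parts Matrigel and medium. All three receive an identical overnight dose after setting. Organoids transduced in suspension serve as the positive control, and organoids given no vector reveal autofluorescence.

For each condition, divide fluorescent organoids by total organoids and note whether the gel has kept its form. Failure everywhere calls for checking the vector and its dose. Success in suspension alone means labeling before embedding. Otherwise, carry forward a gel that gives both good labeling and an intact dome.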